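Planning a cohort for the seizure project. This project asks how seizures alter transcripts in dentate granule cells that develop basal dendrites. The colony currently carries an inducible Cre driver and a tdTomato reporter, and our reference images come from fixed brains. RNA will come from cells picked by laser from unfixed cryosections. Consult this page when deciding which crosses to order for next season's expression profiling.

1. Decide whether selection requires shape, because that determines the cross. Recognizing basal dendrites does. For projects needing only somata, first test the existing tdTomato mice: embed fresh, barely warm sections onto precooled slides and keep them frozen until rapid dehydration.
2. For shape, breed to Cre-dependent eNpHR3.0-YFP or ChR2-YFP. These direct multipass fusions outline dendrites after drying and solvents, whereas soluble reporters disappear from thawed, air-dried sections. Consider whether the pump or channel could influence your genes.
3. Titrate induction to label roughly one cell in ten, so each dendrite has an identifiable owner.
4. Process one unfixed brain before expanding the colony, because fixation conceals reporter loss and support for the fusions is only qualitative. Cut at 10–12 µm, dry for five minutes, dip for 30 seconds each in 75%, 95% and 100% ethanol, and clear for one minute in xylene.
5. Select at 40× and capture before bleaching. Lyse within an hour to protect RNA.
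6. Budget 100–300 somata per sample plus amplification, since each supplies only about 2–3 pg.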